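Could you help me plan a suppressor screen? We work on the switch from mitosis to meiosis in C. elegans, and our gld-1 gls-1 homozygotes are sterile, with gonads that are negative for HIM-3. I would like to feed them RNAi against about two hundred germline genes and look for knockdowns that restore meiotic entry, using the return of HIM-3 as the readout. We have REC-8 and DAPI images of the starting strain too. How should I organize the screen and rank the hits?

Before ordering clones, establish whether there is an entry block to suppress. There probably is not. Germ cells in gld-1 gls-1 enter meiosis with HIM-3 undetectable, because losing these RNA regulators somehow removes the signal while leaving entry possible. Your screen could spend months finding genes that affect only the marker. This behavior is documented for just one allele combination, so check your strain directly.

Begin with your existing images. Moving away from the distal tip, look for a steep decline in nucleoplasmic REC-8 accompanied by crescent-shaped nuclei. Disregard REC-8 retained on chromosomes.

Next comes the decisive experiment. Collect animals about 24 hours past mid-L4 and label their gonads with DAPI, anti-REC-8 and an antibody specific for phosphorylated SUN-1. Total SUN-1 will not serve, as it is there before meiosis. Process wild type to verify the reagents, and stain for GLH-2 to verify that antibodies get into mutant tissue. Neither proves that the mutant expresses a given marker. For a true block, use gld-3 nos-3, since most gld-2 gld-1 germ lines have some entry.

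Record entry wherever the nuclei beyond the REC-8 and crescent boundary carry phospho-SUN-1 on their envelopes. A few scattered nuclei do not qualify, as dividing cells can stain. Do not insist on pachytene or gametes, since cells may drop out after entering. Record a block only where nucleoplasmic REC-8 runs the full length and both meiotic shapes and meiotic staining are lacking. Resolve a boundary without marker staining by trying another independent marker. Then tabulate the proportion positive, with the markers used, for each genotype.

If the untreated strain already enters, drop the screen as designed. You could screen in gld-3 nos-3, checking candidates with both meiotic markers and ranking them by the proportion entering. Alternatively, keep your strain and ask what restores HIM-3 or later meiotic progression, since entry guarantees neither normal axes nor completion.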